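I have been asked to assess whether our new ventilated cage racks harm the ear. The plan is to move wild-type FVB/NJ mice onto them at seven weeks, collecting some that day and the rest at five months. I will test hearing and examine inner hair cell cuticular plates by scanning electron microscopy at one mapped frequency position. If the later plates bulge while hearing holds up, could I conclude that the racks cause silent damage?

Most colleagues would ask about variation along the cochlea, but sampling one mapped position deals with that. I am less comfortable with naming a lesion purely from how it looks. A category defined by appearance collects everything that shares the appearance, whatever produced it. People mapping radioactive grains with gas detectors meet this when dust and air pockets give convincing hotspots, probably by electrical discharge, and inflate the grain count.

My hotspot is the bulge, and time alone could produce it. Wild-type FVB/NJ plates can widen and put out a small knob by about four months with hearing intact. The reason is unknown, and it is documented in only one colony, but my two collections straddle that age. So I could not infer damage. I might condemn the racks for something that would happen in any cage.

I will ask for littermates to stay on the old racks until five months, and let their surfaces define normal. I will log apical area and knobs separately at a fixed angle. I also need radial sections from both groups for transmission electron microscopy. Similar bulges with dense, homogeneous interiors in both would point to age. Broken or displaced plates found mainly in the new-rack mice would support damage.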